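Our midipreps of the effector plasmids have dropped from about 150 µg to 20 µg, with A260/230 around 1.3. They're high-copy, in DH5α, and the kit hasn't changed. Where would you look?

I'd look at the cultures first, especially old ampicillin or starters taken from old plates, since both let plasmid-free cells take over. Retransform, pick a fresh colony, and grow for 12–16 hours with fresh antibiotic, using carbenicillin at 100 µg/ml if the marker is ampicillin resistance. The low A260/230 may simply reflect the usual salt carryover against much less DNA.

Next comes poor lysis, from too many cells or tired buffer. Stay within the kit's culture limit, particularly with rich media, and resuspend completely. Warm the lysis buffer to 37°C if SDS has precipitated, and replace it if it has been left loosely capped.

The third possibility is loss during cleanup. Check that ethanol was added to any new wash bottle. If you precipitate with isopropanol, mark the tube, spin at 15,000 g for 30 minutes, and wash carefully with 70% ethanol, as the glassy pellet slips away easily.

To separate these, miniprep 2 ml of the same culture with separate buffers, and save the midiprep's cleared lysate, flow-through and eluate for a gel, precipitating them first. A poor miniprep implicates the culture. A good one, around 5–15 µg, points to the midiprep, and the fractions show where the DNA went. If only the effectors fail while empty vector does well, try growing them at 30°C.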